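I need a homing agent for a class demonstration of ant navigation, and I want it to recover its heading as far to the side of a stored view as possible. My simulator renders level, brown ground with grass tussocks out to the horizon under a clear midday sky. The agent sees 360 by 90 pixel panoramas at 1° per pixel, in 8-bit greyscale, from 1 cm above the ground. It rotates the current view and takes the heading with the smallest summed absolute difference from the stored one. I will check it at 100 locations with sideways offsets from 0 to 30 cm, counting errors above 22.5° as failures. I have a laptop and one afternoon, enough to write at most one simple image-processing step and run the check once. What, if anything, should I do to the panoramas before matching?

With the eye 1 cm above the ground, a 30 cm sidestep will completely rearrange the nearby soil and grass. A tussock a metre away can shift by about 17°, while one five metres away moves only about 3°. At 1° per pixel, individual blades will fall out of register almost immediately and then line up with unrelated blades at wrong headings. Those errors come mostly from close plants, so I need to ask how much weight the score gives them compared with the steadier distant ones.

Absolute differences weight each mismatch by its contrast, and the strongest contrast here is probably grass against the midday sky. Close tussocks tower into that sky, while distant ones occupy a thin band at the horizon. Raw matching therefore risks choosing whichever rotation realigns the nearest silhouettes. Smoothing would merge the blades, but it would leave those large dark shapes on a bright background and wash out the distant detail. I would rather weaken the contrast that gives them so much influence.

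My one step will be to set the sky to zero in both stored and current views, leaving ground and grass intensities unchanged. This lowers the contrast provided the grass is less than half as bright as the sky, which I can confirm from the histogram while choosing a threshold. I will also view the mask to make sure it spares bright ground, then run the check once.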